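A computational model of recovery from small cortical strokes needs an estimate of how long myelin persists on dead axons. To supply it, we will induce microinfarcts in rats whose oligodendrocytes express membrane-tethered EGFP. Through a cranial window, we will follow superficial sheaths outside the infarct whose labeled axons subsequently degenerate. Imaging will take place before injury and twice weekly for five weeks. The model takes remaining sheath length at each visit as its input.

The natural first approach is to sum the fluorescent fragments in confocal stacks. That would probably feed the model too much myelin loss. A sheath deprived of its axon can survive as bright sections joined by thin, weakly fluorescent membrane, which two-photon imaging detects and confocal can overlook. Neither normalization nor sharp images of healthy neighbors will expose an error specific to degenerating sheaths. We will proceed as follows.

1. Acquire every stack with two-photon excitation at 920 nm, using a 20×, 1.0 NA water objective and 1.5 µm z-steps. The imaging mode is the most consequential choice.
2. Before the main series, adjust power, averaging, and detection threshold on pilot sheaths that already lack axons, so that their weakest connections exceed background.
3. Select sheaths running roughly parallel to the pia. Store their baseline traces and register later stacks using surrounding structures.
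4. Draw traces on projections of about eight slices, and review each suspected interruption in single slices at increased contrast.
5. Treat bright sections and their faint links as a single sheath. Remove length only for shortened ends and for signal-free gaps beyond about 1.5 µm, a working convention.
6. Give the model percent remaining, calculated as 100 × current length / baseline length.
7. If spectral confocal reflectance is available, assess compaction separately. Merge the 448, 488, 552, and 638 nm reflections and divide reflective length by EGFP length. Reflectance can drop within a day while membrane remains, so it will not define sheath disappearance.

The case for this bias is qualitative, and its magnitude is unknown. We will scan some degenerating and healthy sheaths in both modes within a session, taking any confocal deficit restricted to the degenerating ones as our estimate. Two-photon imaging may itself miss some membrane. Any visit with only confocal data will be flagged as a likely lower bound, which can still show that a sheath outlived its axon.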